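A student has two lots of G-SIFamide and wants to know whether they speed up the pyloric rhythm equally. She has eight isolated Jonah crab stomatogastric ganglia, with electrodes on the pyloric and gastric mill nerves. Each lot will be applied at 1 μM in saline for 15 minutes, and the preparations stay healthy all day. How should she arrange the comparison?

**1. Can she simply test both lots on every ganglion?**

Yes. She should randomize the order, wash back to baseline between lots, and analyze paired differences in pyloric acceleration.

**2. When would reusing a ganglion mislead her?**

G-SIFamide at 1 μM in hemolymph, or 10 μM in saline, suppresses later gastric mill activation for hours. Comparing gastric mill responses to those treatments requires separate ganglia.

**3. Which detail settles her case?**

She uses 1 μM in saline, which causes no detectable desensitization, so the ordinary paired design is appropriate.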